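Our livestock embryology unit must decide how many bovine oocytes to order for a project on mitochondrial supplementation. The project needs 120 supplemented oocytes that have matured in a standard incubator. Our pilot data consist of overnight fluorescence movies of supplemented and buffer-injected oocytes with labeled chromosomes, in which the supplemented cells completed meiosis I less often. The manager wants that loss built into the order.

The expected requirement is N = 120/q, where q is the probability that a supplemented oocyte matures in the incubator. The question is whether the movies supply q.

Call the incubator maturation rate of buffer-injected cells c, and the loss from supplementation d. Suppose imaging costs those controls s, and costs supplemented cells s + k. The four rates follow.

| Group | Incubator | Filmed |
|---|---|---|
| Buffer | c | c − s |
| Supplemented | c − d | c − d − s − k |

We need q = c − d, but the pilot covers only the last column. Subtracting its entries removes s and leaves d + k. Thus even perfectly matched filming cannot distinguish a true loss from heightened sensitivity to observation. If filming halved the supplemented rate, using that rate would double the order. Only the incubator column can settle the matter.

1. Check the filmed controls against the unit's normal maturation rate. A shortfall warns of imaging or handling stress, but agreement does not establish that k is zero.

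2. Fill all four cells of the table from each new batch, using the same reporter, injection procedure, medium and schedule.

3. Assess polar body extrusion in every group at one time point. Use chromosome spreads to confirm that segregation accompanied it.

4. Take buffer minus supplemented in each column. The incubator difference estimates d, and the filmed difference minus the incubator difference estimates k. For the approximate standard error of k, add p(1−p)/n over the four groups and take the square root, with p the proportion matured and n the group size. Look for consistency between batches.

5. Use the unfilmed supplemented proportion as q, and add a margin to N for sampling uncertainty and injection losses.

If the confidence interval for d excludes any loss that matters while the filmed gap remains, the pilot's failure was imaging-dependent. Before filming again, test unlit oocytes on the stage to separate illumination from chamber problems, adjust accordingly, and verify that maturation recovers.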